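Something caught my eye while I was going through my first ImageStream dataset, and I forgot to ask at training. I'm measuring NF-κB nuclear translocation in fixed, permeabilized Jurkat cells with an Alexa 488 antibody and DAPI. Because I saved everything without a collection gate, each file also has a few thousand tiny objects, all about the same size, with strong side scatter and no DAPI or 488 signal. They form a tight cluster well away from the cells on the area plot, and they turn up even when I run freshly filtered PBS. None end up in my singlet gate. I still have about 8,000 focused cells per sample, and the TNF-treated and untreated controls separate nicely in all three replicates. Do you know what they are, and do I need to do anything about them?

Those are almost certainly SpeedBeads, which the ImageStream runs alongside your sample to monitor flow and maintain focus and camera synchronization. They're small, uniform and strongly scattering, and the instrument adds them itself, which is why they appear in filtered PBS.

Nothing is wrong. Your singlet gate already excludes them, and 8,000 focused cells per sample with well-separated controls is plenty for measuring translocation, so carry on with your analysis.

If you'd like smaller files next time, set a generous brightfield area collection gate just above the bead cluster. That also keeps beads from counting toward your acquisition target.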